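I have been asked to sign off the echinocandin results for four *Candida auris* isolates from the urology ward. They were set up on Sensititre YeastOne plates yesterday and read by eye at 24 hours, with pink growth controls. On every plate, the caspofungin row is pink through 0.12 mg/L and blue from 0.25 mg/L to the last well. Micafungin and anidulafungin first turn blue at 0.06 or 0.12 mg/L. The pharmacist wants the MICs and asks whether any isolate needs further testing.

Is there any reason to distrust the colors? The case I know about with this species is a caspofungin row that stays pink from end to end. The dye responds to metabolism, so inhibited wild-type cells can keep it pink and pass for resistant. Such a row has to be read from the well bottoms, at about 50% less growth than the control.

These rows, though, all turn blue at 0.25 mg/L and stay blue. Each has a clear color endpoint, and there aren't even stray pink wells at the top to disregard. Judging growth would only add a subjective, off-label step, so I will take the first blue well, as the manufacturer directs.

That makes caspofungin 0.25 mg/L for all four. Micafungin and anidulafungin go in as read, at 0.06 or 0.12 mg/L. Neither exceeds 0.25 mg/L, the screening value above which I would request *FKS1* sequencing. Once I have confirmed that the run's quality control is in range, I will release the MICs and tell the pharmacist that nothing here calls for extra testing.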